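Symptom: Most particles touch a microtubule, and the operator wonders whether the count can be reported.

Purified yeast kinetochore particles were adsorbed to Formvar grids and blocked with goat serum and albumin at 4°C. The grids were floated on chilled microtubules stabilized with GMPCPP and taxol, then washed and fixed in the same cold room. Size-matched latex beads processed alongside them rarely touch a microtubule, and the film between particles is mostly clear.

Formvar that has been blocked only in the cold can hold microtubules once it is warmed to 37°C, so contacts on such grids may reflect adhesion to the film. Assays that polymerize tubulin on the grid therefore include another 15 minutes in 10% goat serum with protease inhibitors at that temperature.

Here the microtubules were already assembled, and the grids stayed cold from blocking until they were fixed. The film was thus blocked at the temperature at which binding took place. The clear film and infrequent bead contacts agree with this. There is no reason to add a warm block or remake the grids.

Action: Proceed with routine scoring. Choose fields at random, apply the same definition of contact to kinetochore particles and beads, and calculate the fraction of each that touches a microtubule. Report both values with their variation between independent preparations. A kinetochore value clearly above the bead value supports association with stabilized microtubules at 4°C.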